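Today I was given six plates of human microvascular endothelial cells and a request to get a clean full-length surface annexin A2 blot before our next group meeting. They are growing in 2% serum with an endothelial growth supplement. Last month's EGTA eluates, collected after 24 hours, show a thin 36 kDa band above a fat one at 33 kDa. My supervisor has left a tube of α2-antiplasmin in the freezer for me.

One band at 33 kDa can hold two annexin A2 fragments, cut perhaps five residues apart. Plasmin makes one, while a chymotrypsin-like enzyme, probably in the serum, may make the bulk. That freezer tube alone would leave the second enzyme free, and chymostatin alone would spare plasmin.

My key wells will therefore get both 0.66 µM α2-antiplasmin and 30 µM chymostatin, freshly added, for the entire 24 hours. Neighbouring wells get one or neither. Half the plates will first spend 20 minutes at 4°C in 10 mM EGTA in calcium- and magnesium-free Hank's solution, as recovery from stripping makes plasmin easier to see.

After elution I will spread out the 30–36 kDa region and use our C-terminal antibody, with stripped-cell lysate alongside. I expect altered fragments with single inhibitors and hardly any with both. That expectation comes from qualitative work on one line, so the controls stay in. I will also try a chromogenic chymotrypsin substrate on the serum and supplement, and blot the medium in case protection increases release.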